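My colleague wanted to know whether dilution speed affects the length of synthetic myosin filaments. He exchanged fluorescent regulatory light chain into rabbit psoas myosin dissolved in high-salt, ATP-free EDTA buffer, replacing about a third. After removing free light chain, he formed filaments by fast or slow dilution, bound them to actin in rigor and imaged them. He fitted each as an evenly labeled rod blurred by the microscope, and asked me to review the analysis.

Keep the evenly labeled model and compare the fitted lengths across independent preparations. Regional labeling bias is a concern when subunits are exchanged into rigor sarcomeres, where sites outside overlap seem easier to reach. Even there, labs report mixed results, and anyone using fibers should check their own intensity profiles. This myosin was dissolved when it took up the label, so no lattice could restrict access, and it met actin only afterward. Separate regional densities would add needless parameters. A bead measurement of the blur and routine inspection of residuals are sufficient.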